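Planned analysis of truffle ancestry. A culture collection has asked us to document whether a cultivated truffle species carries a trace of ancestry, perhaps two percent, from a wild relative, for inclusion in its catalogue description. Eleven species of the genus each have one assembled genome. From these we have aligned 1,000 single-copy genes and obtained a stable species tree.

The usual shortcut fits only donor, recipient and sister in bpp, but with one genome each, even emphatic support for slight introgression may depend on that selection and on unmodelled exchanges. Because this is sparsely documented, we will test it here. An eleven-species fit will begin first, accompanied by several trios and groups of about five. Everything larger than a trio will be run both including and omitting the genus's major gene-flow events. The catalogue will record introgression only if all these fits support it. If they disagree, the entry will read "unresolved".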